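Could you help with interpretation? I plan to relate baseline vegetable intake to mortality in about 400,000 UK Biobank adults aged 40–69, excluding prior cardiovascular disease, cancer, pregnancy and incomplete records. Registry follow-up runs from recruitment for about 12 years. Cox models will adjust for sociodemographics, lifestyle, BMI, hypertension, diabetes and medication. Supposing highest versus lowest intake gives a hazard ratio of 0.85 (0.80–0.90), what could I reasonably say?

I start with what the hazard ratio responds to, which is any difference in death rates between people reporting high and low intake that the covariates haven't absorbed. If vegetables did nothing, would I still expect a value below one? Probably, because smoking, deprivation and activity are measured imperfectly. A single confounder would need risk ratios of roughly 1.6 with both intake and death to explain 0.85, but several weaker ones could plausibly combine to explain much or all of it. Marked attenuation as covariates are added would strengthen that suspicion.

I also wonder about illness reducing intake before recruitment. Your exclusions and long follow-up limit this, and dropping the first few years would check it. Error in a single dietary report tends to work the other way, blurring a real gradient, so I can't treat 0.85 as either a floor or a ceiling.

I would say that participants reporting the highest vegetable intake had a 15% lower adjusted mortality hazard (95% confidence interval 10–20%) than those reporting the lowest, over about 12 years. That stands as an association in this cohort. I would add that residual confounding could account for much of it, so it doesn't establish what eating more vegetables would achieve.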